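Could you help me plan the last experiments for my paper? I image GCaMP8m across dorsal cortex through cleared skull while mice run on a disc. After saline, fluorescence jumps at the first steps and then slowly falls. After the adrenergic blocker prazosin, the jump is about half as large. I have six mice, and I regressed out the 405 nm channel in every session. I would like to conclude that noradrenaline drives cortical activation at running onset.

Traces like yours arise from calcium signals combined with changing light absorption by blood. Through intact skull, the blood component alone can rise fast and decline slowly, possibly starting with constriction of overlying vessels. Your regression may leave it behind, since 405 nm light is absorbed differently. Prazosin also acts on vessels, so it could shrink the jump without changing firing.

Your priority is a GFP-only cohort given both saline and prazosin. Match the expression pattern, surgery, optics, and disc, and apply your existing regression. Express everything as (F − F0)/F0, with F0 taken before onset, and compare bouts of similar speed within each region.

Look for residual GFP responses early and late. Then calculate GCaMP minus GFP under each treatment, bootstrapping mice before bouts. That subtraction is approximate, so the drug effect must clearly exceed its effect in GFP.

Use glass windows for new animals if possible, in both groups. Limited evidence suggests that they largely abolish the fast artifact but retain the slow one, which your controls will check. Confirm the central result with electrophysiology.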